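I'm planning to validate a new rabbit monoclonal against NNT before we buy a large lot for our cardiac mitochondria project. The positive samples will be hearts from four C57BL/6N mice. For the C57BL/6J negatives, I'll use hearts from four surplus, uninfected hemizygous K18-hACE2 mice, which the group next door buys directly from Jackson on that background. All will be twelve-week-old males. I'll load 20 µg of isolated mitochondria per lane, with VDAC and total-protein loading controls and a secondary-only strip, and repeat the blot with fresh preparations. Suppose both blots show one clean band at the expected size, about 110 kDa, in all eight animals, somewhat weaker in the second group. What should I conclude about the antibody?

The C57BL/6J mutation removes exons 7 to 11 of Nnt, so a homozygous mouse cannot make the full-length protein. Any residual product should be substantially smaller. A weaker band at the same 110 kDa position therefore cannot be explained as a little NNT leaking through the mutation.

Your controls cover most technical explanations. VDAC and total protein should reveal unequal loading or mitochondrial enrichment, a blank secondary-only strip would exclude signal from the secondary, and fresh preparations make a one-off contamination unlikely. Age and sex are matched, and expressing human ACE2 cannot restore missing exons.

What remains untested is whether your negatives carry the deletion on both chromosomes. That is dependable in the C57BL/6J inbred strain itself, but K18-hACE2 began on a mixed C57BL/6 and SJL background and was then backcrossed. An intact Nnt allele could have entered from SJL or from another B6 substrain along the way. Buying directly from Jackson removes the worry about breeding next door, but the background label is still a description of ancestry, and hemizygous refers only to the transgene. Repeated crosses to 6J should usually remove an intact allele, so four carriers would be surprising, although surplus mice may well be littermates.

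This leaves two readings. The mice could have one intact copy, in which case a specific antibody would give just the weaker band you describe. Or they could be true nulls, and the antibody could recognise another mitochondrial protein of similar size, perhaps with real NNT adding to the signal in the 6N hearts. The breeding history makes me lean towards cross-reactivity, but not firmly enough to discard the antibody, and repeating the blot cannot separate the two.

I would conclude that the antibody is not yet validated, and hold the order while you genotype leftover tissue from all eight mice by PCR for the intact and deleted Nnt alleles. If the second group is homozygous for the deletion, you can be quite sure the band includes something other than NNT, and you should not buy the lot. If they carry an intact copy, the antibody has not yet faced a negative, and the purchase should depend on the band disappearing in confirmed null hearts.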